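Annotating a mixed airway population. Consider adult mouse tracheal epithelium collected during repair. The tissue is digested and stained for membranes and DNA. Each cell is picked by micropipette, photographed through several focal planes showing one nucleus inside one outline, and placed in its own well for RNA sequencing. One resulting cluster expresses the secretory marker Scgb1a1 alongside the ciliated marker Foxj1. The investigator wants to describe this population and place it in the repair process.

Mixed profiles deserve suspicion when a library could have come from two attached neighbors. In droplet preparations of epithelia, such pairs can persist through sorting and raise estimated doublet rates to roughly 30%. A mixed cluster is then compared with a synthetic average of its parents before it receives a name.

Here, however, every library comes from an object already seen to be one cell. Attached pairs cannot account for the cluster, so annotation proceeds normally, without an inflated doublet rate or a mixture test.

Apply the usual filters for library size and mitochondrial fraction, and check that both programs involve several genes expressed well above background. Confirm that the cluster appears across animals and plates. Score cell cycle, then run differential expression against the secretory and ciliated populations. Describe the cells as co-expressing both programs and include them in the trajectory analysis.

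The resulting order is a hypothesis about repair. Expression shows a cell's present state, so a claim that these cells go on to become ciliated still needs lineage tracing.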